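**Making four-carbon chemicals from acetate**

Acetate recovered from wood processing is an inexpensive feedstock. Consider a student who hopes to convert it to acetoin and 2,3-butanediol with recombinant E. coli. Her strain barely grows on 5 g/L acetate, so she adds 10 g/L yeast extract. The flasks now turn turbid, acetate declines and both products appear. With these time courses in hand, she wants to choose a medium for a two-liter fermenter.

Restoring growth does not establish conversion. This much yeast extract can supply nearly all the product, even while acetate disappears. An acetate-free culture would show the student how little she had gained, but improving that gain requires a different medium.

She should start with buffered mineral salts, trace metals, B vitamins, 5 g/L acetate and 0.88 g/L aspartate. She should also compare her host with a derivative lacking ldhA and adhE, which is the preferred starting strain even with ample oxygen. In the fermenter, she should hold the culture at 30°C and near pH 7, pulsing acetate back to 4 g/L. Aspartate belongs only in the initial charge.

With both products summed, the calculation is:

Net yield = (products with acetate − products without) / acetate consumed.

A little under 0.1 g/g is a reasonable reactor expectation. Why aspartate helps is unknown, and the carbon's origin has not been confirmed with isotopes. She should therefore check that production outlasts the aspartate, and that doubling the dose raises only the background.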